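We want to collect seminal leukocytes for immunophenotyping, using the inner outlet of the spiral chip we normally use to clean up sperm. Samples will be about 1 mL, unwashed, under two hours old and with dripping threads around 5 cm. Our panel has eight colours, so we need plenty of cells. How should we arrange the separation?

You are relying on large particles keeping their usual position in a fluid with its own structure. Clumps in such fluids can outlast dilution and crowd particles off their paths.

In viscous semen, this is probably why most leukocyte-sized beads initially exit outward, even at 50-fold dilution, while sperm behave normally. Your inner fraction could be nearly empty, suggesting a donor with few leukocytes.

Recirculation restores focusing, but the first one or two passes mainly condition the fluid, so expect your harvest later. Dilute to 50 mL, use the flow rate set with washed cells, and run four passes, feeding the outer output back each time. Save every inner fraction separately. In a pilot, add fluorescent 10-µm beads, image their return to the inner wall, and count real leukocytes in each fraction, since beads are only surrogates. Pool the fractions that contain your cells, and prewash if the stream never returns.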